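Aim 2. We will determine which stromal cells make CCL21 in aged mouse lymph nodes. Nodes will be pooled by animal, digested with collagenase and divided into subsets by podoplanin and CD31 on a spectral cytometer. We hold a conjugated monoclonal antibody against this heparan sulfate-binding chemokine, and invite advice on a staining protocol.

Review. This aim infers what a cell contains from a reading of the whole cell. Such readings add whatever clings outside to whatever lies within. People measuring bacteriophage uptake meet this when they break cells open and count phage that never got past the surface.

Your chemokine can leave one cell and stick to another, so I suspect that a conventional intracellular stain would give you too many producers. It happens with CXCL12 in mouse melanoma, where CD34-low fibroblasts carry most of their signal externally. For CCL21 it needs checking.

Staining after permeabilization detects surface protein too, and neither brefeldin A nor an isotype control corrects that. Please include brefeldin A for about four hours, counting digestion, then split each sample. Stain one aliquot intact and cold before fixing and permeabilizing, and the other afterwards, matching antibody and settings. Subtract each aliquot's background and estimate internal signal as total minus surface. Add qPCR on sorted cells, and name a subset as a producer only where transcript and internal protein agree.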